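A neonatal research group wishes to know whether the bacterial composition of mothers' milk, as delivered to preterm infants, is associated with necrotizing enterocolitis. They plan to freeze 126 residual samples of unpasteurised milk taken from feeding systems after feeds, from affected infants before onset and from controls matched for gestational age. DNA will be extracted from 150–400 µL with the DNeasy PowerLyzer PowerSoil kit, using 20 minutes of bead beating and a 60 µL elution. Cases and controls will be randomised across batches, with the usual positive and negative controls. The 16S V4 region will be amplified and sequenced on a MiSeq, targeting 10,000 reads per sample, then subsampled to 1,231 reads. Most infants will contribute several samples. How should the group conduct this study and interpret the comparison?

If your comparison went wrong despite good controls, I would first look upstream of extraction, at the feeding system. Residual milk can acquire tubing organisms or change while standing warm, and extraction blanks cannot see this. However, you are asking about milk as delivered, so organisms acquired before or during a feed belong to the exposure. To mislead you, growth after feeding or gastric backflow would have to differ systematically between groups. That seems unlikely with prompt, uniform collection from the syringe or extension set.

Reagent DNA is another candidate, given the small volumes. It would have to supply a substantial share of reads to obscure a difference, but unpasteurised, handled milk usually contains appreciable bacterial DNA. Your negative controls reveal this background, and batch randomisation keeps it from tracking case status. It may affect a few weak samples, but is unlikely to create an association.

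I would go ahead. Freeze samples promptly, record feed duration, storage, fortifier and antibiotics, and sequence the blanks alongside them. Remove evident contaminants before subsampling, and check whether cases and controls lose similar proportions of samples. A depth of 1,231 reads is adequate for dominant genera, though poor for rare ones. Compare diversity and genus abundances using models that respect matching and repeated samples, permuting whole infants for community comparisons. A difference would show that delivered milk composition is associated with later necrotizing enterocolitis, without establishing cause or maternal origin. A null result would argue only against large differences in common taxa.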